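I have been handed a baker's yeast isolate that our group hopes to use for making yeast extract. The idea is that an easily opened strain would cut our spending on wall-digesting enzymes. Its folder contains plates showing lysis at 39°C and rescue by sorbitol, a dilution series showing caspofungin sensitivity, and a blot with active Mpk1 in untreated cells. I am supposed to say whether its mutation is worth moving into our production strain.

My first thought is that a cell that bursts must be easy to digest, but these records only show that its wall is stressed. If it hoards glycerol, it could be bursting from pressure despite having reinforced that wall. We might end up buying more enzyme.

So I need digestion curves. I'll wash growing cells of the isolate and its parent, bring them to about 0.7 A600 in water, add Zymolyase 20T at 150 µg/ml and plot the fraction of starting absorbance over time. Tubes without enzyme will reveal what water shock does alone.

Resistance could also reflect remodeling of a damaged wall, so I'll measure internal glycerol per unit of density in unstressed cultures, with fps1Δ as my high reference. Then I'll knock out every copy of GPD1 and GPD2 and repeat the folder's assays.

Sluggish digestion, raised glycerol and rescue would undermine our plan. Fast digestion, normal glycerol and no rescue would support it. I don't know how often pressure explains this in baking strains, so my recommendation waits.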